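A hasty reader, finding no DNA-unwinding enzyme on a worm embryo's mitotic chromosomes although its removal was blocked, concludes that it never assembled. Yet enzyme that assembles and fails to activate can also be gone by mitosis, possibly because it is unstable. Imaging as replication begins reveals it.

Similarly, the customary clip on a pregnant rat's aorta seems a moderate restriction when tissue flow is measured days later. At placement it nearly stops aortic flow, and the circulation probably compensates afterwards. Both late observations conceal what happened first.

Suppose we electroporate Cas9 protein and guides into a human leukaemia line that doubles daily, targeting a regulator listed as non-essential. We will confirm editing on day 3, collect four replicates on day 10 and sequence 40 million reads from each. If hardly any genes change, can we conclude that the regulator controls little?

Editing corresponds to placing the clip, and day 10 to the delayed inspection. In between, knockouts might compensate, or dwindle as functional cells outgrow them, making an important regulator look idle. Unlike the embryo, this culture offers no visible landmark for when to look, so the window must be found.

After lentiviral editing of mouse progenitors, a large response on days 3–5 can disappear by day 7, even in sorted cells and for a non-essential gene. Other labs' results are mixed, and electroporation may shift the timing, so here this is a suspicion to test.

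1. Record a day 10 null result as inconclusive.
2. Repeat on days 2, 3, 4, 5 and 7, with time-matched controls.
3. Measure frameshifts or protein loss at every harvest.
4. Judge the regulator at the earliest time when separate guides give a reproducible signature.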